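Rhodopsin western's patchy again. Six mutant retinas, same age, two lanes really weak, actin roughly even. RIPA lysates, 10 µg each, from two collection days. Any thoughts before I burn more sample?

I'd suspect sample prep first, since rhodopsin aggregates or pellets while actin behaves normally. Check whether the weak lanes share a collection day, and look for signal higher up the existing blot. Ponceau will reveal patchy transfer.

Don't boil it. Incubate in SDS sample buffer for 20 to 30 minutes at room temperature, and load just 0.5 to 2 µg. Rerun one weak and one strong lysate in swapped positions, alongside their SDS-extracted pellets if you kept them. Rhodopsin in the pellet calls for sonication and 1% dodecyl maltoside next time.

If they stay weak, probe for GNAT1 and recoverin. Normal levels suggest a rhodopsin-specific problem, while low levels suggest degeneration or outer segments lost during dissection. Actin can miss both, and fellow-eye histology would separate them.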